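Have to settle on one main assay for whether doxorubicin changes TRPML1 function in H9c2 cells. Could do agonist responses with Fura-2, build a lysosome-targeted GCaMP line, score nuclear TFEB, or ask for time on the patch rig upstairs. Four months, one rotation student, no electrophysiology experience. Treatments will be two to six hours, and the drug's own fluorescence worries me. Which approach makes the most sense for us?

Go with Fura-2. A student can learn it in weeks, and its UV excitation largely avoids doxorubicin, which absorbs near 480 nm and emits around 560 to 600 nm.

1. Check the optics first by imaging treated, dye-free cells at 340 and 380 nm through a 510 nm bandpass filter.
2. Treat with 0.1 to 1 µM doxorubicin or vehicle for two and six hours. Load 2 µM Fura-2 AM for 30 minutes, then allow 20 minutes for de-esterification.
3. Add ML-SA1 in calcium-free buffer, starting at 20 µM, then choose a submaximal dose so increases can show. Confirm specificity with ML-SI3 and TRPML1 knockdown.
4. Test GPN and thapsigargin on separate coverslips, because altered stores can mimic altered channel function. Doxorubicin accumulates in lysosomes, and GPN can also mobilize ER calcium, so interpret these together. Oxidants sensitize TRPML1, so a smaller GPN response with a larger ML-SA1 peak suggests an active channel partly draining its store. Doxorubicin's ROS may or may not do this, so if you see it, try reversing it with 5 mM N-acetylcysteine.

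Aim for four or five independent experiments, and check in week one that untreated cells respond clearly. If they don't, try the more potent ML-SA5, then transient GCaMP-TRPML1, accepting overexpression and more spectral overlap.

TFEB makes a useful supporting readout with a far-red secondary, but responds to too many stresses to stand alone. Lysosomal patching is the most direct test, though too hard to learn in four months, so ask upstairs about collaborating once you have an effect.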